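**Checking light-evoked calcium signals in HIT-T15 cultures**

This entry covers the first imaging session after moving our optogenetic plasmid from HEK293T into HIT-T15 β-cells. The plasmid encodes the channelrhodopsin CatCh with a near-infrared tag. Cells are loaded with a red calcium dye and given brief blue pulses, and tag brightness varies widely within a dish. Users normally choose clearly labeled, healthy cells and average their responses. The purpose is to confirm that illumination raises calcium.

A light-evoked calcium signal depends on how many channels open, which need not track how much actuator a cell makes. The distinction matters for STIM1 fragments, which rely on endogenous Orai. In one β-cell line, they can give smaller responses at higher expression, even though they work in almost all expressing HEK293T cells. Those tools call for a survey of the full brightness range and, if needed, co-expression of the matching Orai to even out responses.

Our plasmid encodes CatCh, which is itself a light-gated channel. It needs no Orai, so there is no balance between actuator and Orai to upset. The usual procedure is appropriate.

1. Choose healthy cells with clear membrane labeling before viewing their responses. Good surface expression generally gives more photocurrent, and choosing in advance prevents selection by outcome.
2. Record a baseline with blue light off, and average the background-subtracted frames to obtain F0. This provides an unstimulated reference for each cell.
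3. Deliver the same pulse intensity and duration to each field, because channel opening depends on the light dose.
4. Calculate (F − F0)/F0 in a fixed window just after the pulses. Set the window from a pilot trace, since depolarization raises calcium quickly in excitable cells.
5. Illuminate an untransfected dish in the same way. This reveals optical artifacts and spontaneous activity that could be mistaken for a response.
6. Average the chosen cells within each dish, retaining any that failed to respond, and repeat with independent transfections. Cells sharing a dish are not independent replicates.
7. Accept the setup if the rise is reproducible, follows the light, and exceeds the control. State the selection rule so that readers know which cells the result describes.

There is no reason to add Orai or to seek out barely labeled cells for this check.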